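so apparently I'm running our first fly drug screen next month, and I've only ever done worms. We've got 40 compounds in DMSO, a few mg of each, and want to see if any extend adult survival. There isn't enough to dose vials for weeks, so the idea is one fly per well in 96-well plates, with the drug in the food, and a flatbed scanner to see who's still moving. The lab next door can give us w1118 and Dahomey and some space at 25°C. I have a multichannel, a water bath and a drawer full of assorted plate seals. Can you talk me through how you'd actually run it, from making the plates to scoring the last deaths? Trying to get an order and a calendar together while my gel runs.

I'd screen Dahomey males, avoiding larvae, at 50 µM. Order about 600 clear flat-bottomed plates and borrow CO2 access for sorting.

- This month, expand flies at controlled density and pilot your clear seals, cross-cut over each well, checking droplets, sticking, drying and scan quality. Strains tolerate wells differently, so compare both against vials before committing.
- Cook 5% sugar, 10% yeast and 1.5% agar with preservatives. Mix in drug at 55°C (0.2% DMSO throughout), dispense 100 µL with cut tips, cool and surface-dry. Budget about 3 mg per compound.
- Load three-day-old males into 16 plates, each with two randomised wells per compound and 16 DMSO controls.
- Aspirate flies through the cuts into fresh plates Monday, Wednesday and Friday, since accumulating condensation appears to kill them. Run fewer compounds at once if that's unmanageable. Keep plates at an even 25°C and 60% humidity.
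- Take three scans daily, minutes apart. After two motionless days, confirm death and record the first. Censor escapes.

Allow twelve weeks, then retest hits at three doses.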